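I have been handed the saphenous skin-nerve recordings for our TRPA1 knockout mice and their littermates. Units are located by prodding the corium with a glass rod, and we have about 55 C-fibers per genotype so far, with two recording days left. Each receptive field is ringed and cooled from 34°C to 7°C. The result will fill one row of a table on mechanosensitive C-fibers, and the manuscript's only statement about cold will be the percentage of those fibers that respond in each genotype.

I must cool every C-fiber the rod finds, however unpromising, and keep all the nonresponders in the denominator. Then I will divide responders by units cooled, using the same response criterion in both genotypes.

Is the rod enough? It would not be if we were describing how much cold sensitivity survives the deletion. A class that never appears among 55 units could still make up about 3/55 of the population, or roughly 5%, and a few vigorous fibers can carry much of the signal. For that question I would add a separate search in both genotypes, passing ice just above warm skin.

Our only claim, though, is the percentage of mechanosensitive C-fibers that respond, and that is exactly the population the rod samples. A rare class barely moves that percentage, however hard it fires. Units located with ice could not enter the calculation anyway, since they are selected for responding.

I will finish the recordings as planned and report both percentages with confidence intervals and the number of mice.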